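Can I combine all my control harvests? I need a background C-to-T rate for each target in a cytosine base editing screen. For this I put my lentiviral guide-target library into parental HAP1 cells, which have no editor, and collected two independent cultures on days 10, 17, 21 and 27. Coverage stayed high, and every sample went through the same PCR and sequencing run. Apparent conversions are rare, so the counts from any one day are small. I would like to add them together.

Yes, add them. For each target and position, sum the apparent C-to-T reads over the four days and divide by the summed total reads. Do this separately for the two cultures, since repeated collections from one flask do not count as independent replicates.

You may have heard advice to leave out harvests from three weeks onward. It concerns proliferating cells with a constantly expressed cytosine editor, where a possible growth cost lets poorly editing cells spread. Measured editing can then decline while replicates diverge, which is why people look for a steady interval around days 10–17 and pool only the stable days.

Your parental cells have no editor, so they cannot be selected for having less of it. Their apparent conversions mostly reflect errors from library synthesis, lentiviral copying, PCR and sequencing. Days 21 and 27 sample that background as well as the earlier days do, and dropping them would only waste reads.

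Make the usual check for a failed or contaminated sample, confirm that the cultures give comparable rates, and merge them for your background estimate.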